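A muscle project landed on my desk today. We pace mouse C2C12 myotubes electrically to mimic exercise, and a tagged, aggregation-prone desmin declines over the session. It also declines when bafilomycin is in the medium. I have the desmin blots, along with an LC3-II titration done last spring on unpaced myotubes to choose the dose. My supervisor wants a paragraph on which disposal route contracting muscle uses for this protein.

A quick write-up would exclude autophagy on the strength of a block that nobody has seen during pacing. Electrical stimulation can strip away most signs of bafilomycin's action, so last spring's titration may be falsely reassuring. The evidence is sparse and does not come from muscle, which means I must look for myself.

I will cross vehicle or bafilomycin with sham or pacing, leave the drug on for six hours, and pace for the final two. Every well gets lysed when the pacer stops, because a rest could let LC3-II pile up again and hide the problem.

After normalizing to a loading control, I will confirm that the drug raises LC3-II in sham wells. Then I will divide the drug-minus-vehicle difference in paced wells by the same difference in sham wells. A value near one across repeats lets me read the desmin blots normally. A value well below one, beyond replicate scatter, leaves the route unresolved. In that case I will check viability, lysosomal acidity and drug inactivation before writing anything.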